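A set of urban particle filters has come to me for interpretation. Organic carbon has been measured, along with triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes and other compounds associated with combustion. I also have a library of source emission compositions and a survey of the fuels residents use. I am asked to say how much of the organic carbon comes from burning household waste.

Before fitting a chemical mass balance, I should search that survey for natural gas or LPG. If either is used, it belongs in my base run, however little carbon it emits. Its emissions can be PAH-rich, and making waste smoke supply those PAHs takes a disproportionate amount of carbon. Triphenylbenzene gets just one weighted vote against that shift, so the waste estimate could grow by something like half.

I will calculate each small source's share of each marker as its marker-to-carbon ratio times its fitted carbon, divided by the measured marker concentration. Gas is dispensable if all its shares are low.

Then I will switch off gas alone and compare all contributions, watching for overpredicted triphenylbenzene. Steady R² and χ² would not mean a steady answer, and a shrinking unexplained remainder could simply be misallocation. I will also check collinearity and exchange waste and biomass profiles in separate runs.

Evidence on how large this effect gets is sparse, so I will quote my base result with the range I find myself.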